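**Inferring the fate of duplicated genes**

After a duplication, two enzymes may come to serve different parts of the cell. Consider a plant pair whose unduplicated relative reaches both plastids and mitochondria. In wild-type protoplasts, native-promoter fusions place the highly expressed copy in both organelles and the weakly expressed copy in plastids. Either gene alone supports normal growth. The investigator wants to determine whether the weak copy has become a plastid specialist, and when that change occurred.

Dating a loss of targeting makes sense only if targeting was lost. A minor copy can go unseen in one organelle when its redundant major copy is present, even under sensitive imaging. Wild-type pictures alone could therefore place an event on the gene tree that never happened.

The essential test is to compare the weak copy's native-promoter fusion in wild type and in a healthy, verified knockout of the major copy. A strongly driven fusion in wild type supplies a further test. Cells are examined about a day after parallel transfection, with equal settings and a mitochondrial dye. Overlap is assessed in single optical sections against dye-only controls of each genotype, with the tagged major copy as a positive reference.

If both tests reveal mitochondria, the copy should be scored as retaining targeting capacity, although its normal mitochondrial abundance remains unknown. Labeling under strong expression alone leaves the matter open. Two negative tests make specialization more plausible without proving it. Because the generality of this masking is uncertain, organelle proteomics or compartment-specific complementation should back any evolutionary conclusion.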